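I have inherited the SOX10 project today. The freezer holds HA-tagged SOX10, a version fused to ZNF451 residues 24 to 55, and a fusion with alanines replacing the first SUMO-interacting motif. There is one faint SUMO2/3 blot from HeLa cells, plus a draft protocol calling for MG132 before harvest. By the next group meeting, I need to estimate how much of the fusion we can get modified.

The drug would help if modified SOX10 were being destroyed, but I have no sign of that. Meanwhile, proteasome inhibition ties up SUMO2/3 on other proteins, which probably explains why it can reduce this module's output. I'll take it out of the draft.

I also need to mutate the second motif, since our existing control could still work in cells.

I'll express the intact fusion, double mutant, unfused SOX10 and a noncleavable SOX10-SUMO2 standard for 36 hours. An extra fusion well gets 5 µM ML792 for four hours, which should erase real conjugates. After cold lysis with 20 mM N-ethylmaleimide, I'll pull down HA and probe for HA and SUMO2/3. The fusion's SUMO2/3-to-HA ratio, divided by the standard's, gives my approximate modified fraction. Multiple SUMOs per molecule would push that estimate upward.

Support for dropping MG132 is limited, and other labs' experience varies, so I'll separately try vehicle, MG132, cycloheximide and both drugs, following total fusion and free SUMO2/3 too. Only a clear gain in signal would make me restore it.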